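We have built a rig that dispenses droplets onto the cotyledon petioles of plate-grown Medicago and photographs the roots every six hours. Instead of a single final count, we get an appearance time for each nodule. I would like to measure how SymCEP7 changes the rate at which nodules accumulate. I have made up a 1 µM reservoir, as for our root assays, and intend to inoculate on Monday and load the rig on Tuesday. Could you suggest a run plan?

Change the reservoir first. Delivered to petioles, 1 µM makes nodules scarcer and later, so your camera would record inhibition. The stimulating range by this route is 10 pM to 10 nM, probably because there is no root endodermis to cross.

1. Load water and every tenfold concentration from 1 pM to 1 µM, allowing about 24 seedlings apiece. Make 10 nM the positive control.

2. Use separate tips or lines. Carryover matters, since the benefit is gone by 100 nM.

3. Begin dispensing on Monday, by inoculation. Roots stay susceptible only briefly, and Tuesday is likely to miss the boost. That cutoff is lightly tested, so add a Tuesday group if space permits. Root-dosed references must start by Saturday.

4. Give four-day-old plants 10 µl, restoring that volume daily for five days. Keep shoots off the nitrogen-free agar and watch for runoff.

5. Image through day 14. Compare emergence times and totals with water, using dose categories and two-sided tests, because one slope would blur opposing effects. Then repeat the run.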